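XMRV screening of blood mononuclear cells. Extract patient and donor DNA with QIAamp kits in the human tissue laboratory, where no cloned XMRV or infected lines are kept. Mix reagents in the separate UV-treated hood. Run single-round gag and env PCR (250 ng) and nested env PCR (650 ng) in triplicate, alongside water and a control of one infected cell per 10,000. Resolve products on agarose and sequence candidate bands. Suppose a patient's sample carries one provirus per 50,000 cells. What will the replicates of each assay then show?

Template input is limiting. At about 6.6 pg of DNA per cell, 250 ng represents roughly 38,000 cells and 0.8 proviral copies, while 650 ng represents roughly 100,000 cells and two copies. By Poisson sampling, about 53% and 86% of the respective reactions will contain a target.

Mouse DNA carries related sequences that can amplify, and keeping XMRV out of the room does not exclude it from reagents. It could add bands, so check positives for mouse IAP sequences before attributing them to infection. It would not, however, alter how this sample's stipulated proviruses distribute among tubes, and widespread reagent contamination should show in the water or donor reactions.

Expect each single-round assay to be positive in one or two of three replicates at best, with all three negative about one time in ten, or more often if single copies amplify poorly. Nested env should give two or three positives, with all three about two-thirds of the time. The control, with at least about four and ten copies, should be positive almost throughout.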